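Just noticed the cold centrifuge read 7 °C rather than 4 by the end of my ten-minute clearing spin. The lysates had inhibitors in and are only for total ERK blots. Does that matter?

No, that's fine. Ten minutes at up to 7 °C with inhibitors present won't harm total ERK, so carry on with your blots. Cold centrifuges often warm by a few degrees during a fast spin.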